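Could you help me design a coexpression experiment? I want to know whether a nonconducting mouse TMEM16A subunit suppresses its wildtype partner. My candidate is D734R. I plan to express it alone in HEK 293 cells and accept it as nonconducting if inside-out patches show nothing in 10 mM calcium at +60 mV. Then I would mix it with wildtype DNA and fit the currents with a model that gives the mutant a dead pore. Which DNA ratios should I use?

Settle the choice of subunit before the ratios, because D734R would pass your test while having a working pore. Under your conditions it produces no current in 10 mM calcium, yet millimolar cadmium opens it robustly. It gets to the membrane and can conduct, but calcium fails to activate it. Cadmium is easy to overlook, being some thousand times weaker than calcium on wildtype, but its potency suffers much less from a substitution at this position.

Qualify your candidate as follows.

1. Make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, adjusted to pH 7.2. Leave out EGTA and all other chelators, which would bind the cadmium. Keep the full concentration, since 100 µM does little even to wildtype.
2. Excise a wildtype patch, hold it at +60 mV, and apply the solution to its cytoplasmic face to confirm that it works.
3. On patches expressing only the mutant, record a calcium-free baseline, apply your 10 mM calcium, wash, and then apply cadmium. Carry on to cadmium even when the calcium trace is flat.
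4. Wash again and confirm that the current returns to baseline.
5. Repeat the sequence on untransfected cells, whose patches should lack the response.

A reversible current that depends on transfection rules out a dead pore. It doesn't tell you whether calcium binding or the subsequent gating is at fault, so build neither assumption into the model. Nor should you use its amplitude as the mutant's maximum, because 10 mM cadmium doesn't saturate every mutant. If another candidate ignores both ions, you will still need independent evidence that it cannot conduct.

Drop D734R as your dead-pore subunit. If you keep it in the study, model it as a functional subunit with impaired calcium activation, and choose your ratios for that question.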